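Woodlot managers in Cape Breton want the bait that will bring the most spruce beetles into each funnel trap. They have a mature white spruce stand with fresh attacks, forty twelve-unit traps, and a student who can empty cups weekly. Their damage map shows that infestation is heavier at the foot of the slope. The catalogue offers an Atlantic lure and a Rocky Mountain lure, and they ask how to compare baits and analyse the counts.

Start by adding a candidate that matches what the local beetles emit. A comparison can only select among the blends entered, and both catalogue products might be poor.

To see why, write the expected catch for lure i in block j as m(i,j) = A(i) × B(j), where A is attractiveness and B is beetle availability.

1. A depends on the population's response to the whole mixture, and pheromones vary geographically. Obtain or measure local production profiles. The natural eastern candidate is MCOL, seudenol and spruce terpenes without frontalin. In New Brunswick, expect roughly four to ten times the Atlantic lure's catch. Support is limited, so Cape Breton needs its own test.

2. That candidate differs from the Atlantic lure by both gaining MCOL and losing frontalin. To isolate the omission, make the fourth treatment the candidate plus frontalin. Hold terpenes constant throughout.

3. Within a block, m(1,j)/m(2,j) = A(1)/A(2), because B cancels. Therefore lay out ten blocks, each at one slope level, with all four baits randomized and at least 15 m apart.

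4. Cancellation requires equal exposure. If one collection is lost, discard that date for its whole block. Then sum each trap's counts by species and sex, separating eastern larch beetles and recording predators.

5. Taking logarithms gives log m = log A + log B. For counts, this suggests the Poisson mixed model count ~ lure + (1 | block). Check overdispersion, since beetles can arrive in clusters, and use a negative binomial model if needed.

6. Equal attractiveness corresponds to dropping the lure term, so compare those two models by likelihood ratio. Follow with Tukey-adjusted contrasts, which exponentiate to catch ratios.

7. Total yield is approximately traps × mean catch. Divide any collection target by the winner's catch per trap, using the scarcer sex if both are required.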